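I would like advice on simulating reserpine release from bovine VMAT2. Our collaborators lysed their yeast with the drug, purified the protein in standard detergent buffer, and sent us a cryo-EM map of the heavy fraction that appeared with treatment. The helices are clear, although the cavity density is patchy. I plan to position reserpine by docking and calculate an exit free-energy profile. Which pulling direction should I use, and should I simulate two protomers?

Maps like yours come from protein that met the drug in lysate and then spent hours in drug-free buffer. Despite reserpine's near-irreversible reputation, that history can yield an empty transporter. Treatment can also recruit a host complex, so a heavy fraction justifies neither a ligand nor a second protomer.

First fit an empty, lumen-facing, partially occluded model. Reserpine-bound VMAT2 is expected to open toward the cytoplasm, so pulling from the resting state could give a meaningless path.

Most importantly, ask your collaborators to incubate purified material with excess reserpine, starting at 100 µM for two hours on ice. Binding does not require a proton gradient. They should image it alongside an aliquot given no further drug, and identify the fraction through its color, gel bands and a yeast-wide mass spectrometry search.

The evidence is slim and other groups' results vary, so compare the two maps yourself. Choose your exit direction from a model with clear ligand density, after checking against partner-free structures that no attached protein has distorted it.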